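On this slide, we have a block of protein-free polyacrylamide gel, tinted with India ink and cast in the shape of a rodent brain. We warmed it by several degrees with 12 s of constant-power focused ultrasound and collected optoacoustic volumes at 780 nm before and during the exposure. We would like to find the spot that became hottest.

Can we just pick the largest signal gain? In ablated brain, I would hesitate. Coagulation increases scattering and can dim the core mid-sonication, so you would seek interrupted heating curves in shells around the focus. Reports on that are mixed, and you should check it against histology.

But this gel has no protein to coagulate. Its illumination stays steady, so the signal follows temperature. Go ahead and subtract the baseline from the switch-off image, then divide by the baseline. The largest fractional increase marks your hot spot.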